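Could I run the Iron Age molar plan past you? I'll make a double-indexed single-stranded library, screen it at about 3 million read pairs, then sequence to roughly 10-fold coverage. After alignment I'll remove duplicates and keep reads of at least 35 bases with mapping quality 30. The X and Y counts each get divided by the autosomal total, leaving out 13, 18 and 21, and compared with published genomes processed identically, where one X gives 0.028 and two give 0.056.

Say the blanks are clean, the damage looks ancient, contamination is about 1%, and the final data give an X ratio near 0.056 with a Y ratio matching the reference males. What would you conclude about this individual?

Your X ratio corresponds to two copies per diploid set of autosomes, and your Y ratio to one. If that reading turned out to be wrong despite clean blanks and convincing damage, I'd look for something affecting the counts that those checks can't see.

Sampling noise is one candidate, since poorly preserved samples can give unstable ratios. But it would have to double the X count of an XY individual, or supply a full male Y count in an XX individual. At 10-fold coverage you will have tens of millions of X reads and at least hundreds of thousands of Y reads, so counting error is well under 1%. It could matter in a very poor screening library, but not in your final data.

A mixture of two ancient people would also pass the blanks and look properly damaged. However, mixing XX and XY DNA trades one signal against the other. An equal mixture would give an X ratio of about 0.042 and half the male Y ratio, and no proportion gives both two X copies and a full Y. Your 1% contamination is far too small to matter in any case.

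Finally, fragment lengths and library chemistry can shift mapping relative to published genomes, even with identical processing. I'd expect roughly a few percent from that, whereas you would need a twofold error. Mismapping of X reads to Y likewise won't produce a male-level signal at mapping quality 30.

I would conclude that this individual most likely had a 47,XXY karyotype, the chromosomal basis of Klinefelter syndrome. The ratios suggest that all or most of the sampled cells were XXY, although they can't exclude low-level mosaicism. The person probably developed as male, but the karyotype doesn't tell you what symptoms they had or how they were regarded socially.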